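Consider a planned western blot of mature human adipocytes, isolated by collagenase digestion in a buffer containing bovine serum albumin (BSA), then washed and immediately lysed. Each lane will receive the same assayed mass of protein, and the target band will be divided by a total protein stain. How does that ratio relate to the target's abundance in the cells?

The standard calculation treats all measured protein as cellular, yet BSA can persist through three extra washes and is measured too.

Let a lane contain cellular protein C and albumin A. Assuming similar responses per microgram, the assay fixes the load L = C + A. With albumin fraction f = A/L, the cellular load is C = L(1 − f).

If t is target per unit of cellular protein, a band in the linear range is proportional to tC. The stain is proportional to L, so:

Normalized signal ∝ tC/L = t(1 − f).

If f were one quarter, for example, the result would be a quarter too low, with total staining unchanged. Some antibodies additionally give a false band near 60 kDa, which this formula does not cover.

Washing shrinks f without guaranteeing zero, whereas never adding BSA makes it zero. The algebra says nothing about yield, which appears unchanged on limited evidence. Therefore, use no BSA in either digestion or washing, and verify yield and cell integrity in the first isolation.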